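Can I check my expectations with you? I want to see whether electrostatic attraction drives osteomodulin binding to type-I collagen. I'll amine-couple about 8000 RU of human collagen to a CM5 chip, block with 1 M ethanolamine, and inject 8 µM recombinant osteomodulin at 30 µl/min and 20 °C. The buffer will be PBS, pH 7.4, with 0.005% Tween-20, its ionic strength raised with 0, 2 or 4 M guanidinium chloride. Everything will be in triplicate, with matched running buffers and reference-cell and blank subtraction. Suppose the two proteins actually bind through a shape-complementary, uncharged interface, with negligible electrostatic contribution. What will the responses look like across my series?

If I were changing only ionic strength, an uncharged interface should give roughly the same response throughout. So I need to ask what else guanidinium chloride does. At 2 to 4 M it is a strong denaturant, weakening hydrophobic association and unfolding proteins. A shape-complementary interface depends on precisely the structure it destroys.

Is the dose large enough to matter? I expect osteomodulin's leucine-rich repeat fold to be substantially destabilised at 2 M and largely unfolded at 4 M. Collagen's triple helix is only marginally stable near body temperature, and although working at 20 °C helps, molar guanidinium can melt it too. Even before either protein unfolds, the denaturant can weaken their contact. This is likely to dominate the experiment, and damage to the immobilised collagen may persist into later cycles.

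I also consider the large refractive index of these solutions and their effect on dextran swelling. Matched buffers and subtraction remove most of that, although a surface carrying 8000 RU will not behave exactly like the reference. That may leave offsets, but it is secondary, and no subtraction restores a folded protein. The low Tween concentration and ethanolamine block are constant and should not create the trend.

I therefore expect clear binding in PBS, much less or none at 2 M, and essentially none at 4 M. That would look like electrostatic screening even though the interface is uncharged, so this series cannot answer the question. I would use a fresh surface and NaCl at about 0.15, 0.3, 0.5 and 1 M, returning to PBS between conditions to confirm that binding recovers. Under your supposition, binding should then stay roughly constant or strengthen slightly, whereas an electrostatically driven interaction should weaken progressively.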